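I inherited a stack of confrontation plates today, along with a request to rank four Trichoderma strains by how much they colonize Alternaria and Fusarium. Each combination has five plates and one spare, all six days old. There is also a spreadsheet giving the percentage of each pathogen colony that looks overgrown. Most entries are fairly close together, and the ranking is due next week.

I could sort the spreadsheet, but what would I be ranking? It only describes visible area. A strain that packs more hyphae into that area, or creeps beneath the host along the agar, would get no credit for it. The route may differ between hosts, so I cannot apply one correction. I will section the spares to look.

What I need is the amount of Trichoderma in each whole colony, which makes the harvest the crucial step. I must take everything inside the pathogen's border, right down to the agar, and nothing outside it. A light scrape would repeat the camera's mistake.

After weighing, freezing and homogenizing each harvest, I will extract a weighed portion for absolute qPCR. I need Trichoderma-specific primers for a single-copy target, tenfold standards and a pathogen-only control. My total will be copies per reaction × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass).

Then I can compare mean log10 totals within each pathogen. I should also note sporulation, since spores add DNA.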